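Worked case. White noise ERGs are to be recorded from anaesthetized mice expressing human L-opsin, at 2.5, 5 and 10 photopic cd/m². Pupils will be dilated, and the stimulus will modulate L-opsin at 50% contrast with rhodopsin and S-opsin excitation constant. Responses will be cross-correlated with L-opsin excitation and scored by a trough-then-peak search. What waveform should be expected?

Pupil constriction might compress the luminance series, but dilation removes that concern. More subtly, a search with a fixed order mislabels components whenever a response turns over. At these luminances, rhodopsin modulation in this strain can produce an inverted cone-like trace of almost full amplitude. Because laboratories differ on this, users of that stimulus should check polarity and keep inverted levels off their rod curves.

That reversal, however, requires rhodopsin to be the driven pigment, and here it is silenced. The cones are driven directly, with their own excitation as the reference. Expect an ordinary cone response, with a trough near 15 ms and a peak near 40 ms, and apply the search as planned at all three levels.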